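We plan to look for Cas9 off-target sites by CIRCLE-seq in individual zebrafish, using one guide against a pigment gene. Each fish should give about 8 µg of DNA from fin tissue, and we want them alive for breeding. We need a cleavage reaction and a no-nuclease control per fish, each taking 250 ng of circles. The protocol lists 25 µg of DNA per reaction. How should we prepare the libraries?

Your assay uses only a hundredth of the listed input, so that requirement is nearly all an allowance for loss. Such allowances reflect the way someone prepared the material, and can shrink when a single step changes.

Here the allowance assumes sonication. A fragment survives only if both ends take an adapter, and sonication may leave ends that ligate badly, though that explanation is untested. Accept the figure as fixed and you would budget 50 µg per fish, and might sacrifice breeders needlessly.

Circle yield can depend heavily on how the DNA is fragmented, so try enzymes before taking more tissue. With mouse DNA, 3.5–4 µg can then supply a reaction. The evidence is thin, and fin DNA needs its own pilot. Elute in EDTA-free buffer, since EDTA inhibits the enzymes, and use a short time course on spare fin DNA to reach an average of 300 bp, for example with KAPA HyperPlus. Carry 4 µg through circularization and Plasmid-Safe digestion, then divide circle mass by input mass. At 6.25% or better, your 8 µg covers both reactions.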